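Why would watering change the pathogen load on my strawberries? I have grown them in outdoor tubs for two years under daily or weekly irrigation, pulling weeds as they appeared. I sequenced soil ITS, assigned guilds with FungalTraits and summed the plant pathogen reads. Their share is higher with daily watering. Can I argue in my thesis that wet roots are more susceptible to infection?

Best answer: First find out whose pathogens they are. The label only says that a genus typically attacks some plant. Old outdoor tubs often grow moss, which stays when you pull weeds, and a single moss parasite can move the whole total.

Split the guild into sequence variants. For each, subtract its mean relative abundance under weekly watering from that under daily watering, then divide by the same difference for the whole guild. Verify the identities of the biggest contributors and read up on their hosts.

Next, rerun your model without the dominant variant, and without specialists on other plants, reporting effect sizes each way. If the effect goes with one variant, call it that fungus's response. If its host is moss, you have no clear evidence about strawberries. If strawberry pathogens are responding, your idea deserves testing, even if one dominates.

Evidence for the moss explanation is thin, so check your photographs and test moss and strawberry tissue separately. Unplanted tubs cannot settle it, since they also differ in shade and moisture.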